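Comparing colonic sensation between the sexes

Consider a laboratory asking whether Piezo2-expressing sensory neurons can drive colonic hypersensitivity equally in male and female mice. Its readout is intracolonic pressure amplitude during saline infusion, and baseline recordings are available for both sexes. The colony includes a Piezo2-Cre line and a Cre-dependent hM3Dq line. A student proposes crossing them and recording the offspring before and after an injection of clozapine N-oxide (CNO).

Confine hM3Dq to colonic afferents from the start, using Piezo2-Cre mice that lack the hM3Dq allele. In the proposed cross, the 1–3 mg/kg CNO that males tolerate kills females. Doses above roughly 0.01 mg/kg can cause prolonged labored breathing, and intrathecal delivery also causes dyspnea. No safe, effective dose is established, and adding virus to that cross removes none of the danger. Lung-innervating afferents are the likely, unproven cause.

1. Prepare both sexes identically, so that males serve as positive controls.
2. Dilute about 5 µL of retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into 20 µL of saline, adjusting the amount through pilot labeling.
3. Under approved anesthesia and analgesia, inject the colonic muscle wall at four sites along a 1 cm segment about 3 cm from the anus. Avoid the lumen and vessels.
4. Allow two months for expression.
5. Record a baseline and give 2 mg/kg CNO intraperitoneally. Breathing should remain normal, but watch the first females closely.
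6. Record again within one to two hours. This interval derives from transgenic males, so refine it with a pilot time course.
7. Confirm mCherry in T13–L2 and L6 ganglia and its absence from L4. Checking vagal and upper thoracic ganglia is also sensible.
8. Analyze each sex separately and test the sex-by-treatment interaction.

An alternative that also spares breathing is to express channelrhodopsin in Piezo2 cells and illuminate only the thoracolumbar ganglia through an implanted 470 nm fiber.

With either approach, males may become hypersensitive while females do not. If expression is verified, this may be biological and does not by itself warrant more CNO. To examine the channel's own role in females, consider deleting Piezo2 with Nav1.8-Cre, which can lower their baseline sensitivity.

The evidence is limited and cannot exclude modest female effects, so report confidence intervals. Visceromotor responses to balloon distension may behave differently.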